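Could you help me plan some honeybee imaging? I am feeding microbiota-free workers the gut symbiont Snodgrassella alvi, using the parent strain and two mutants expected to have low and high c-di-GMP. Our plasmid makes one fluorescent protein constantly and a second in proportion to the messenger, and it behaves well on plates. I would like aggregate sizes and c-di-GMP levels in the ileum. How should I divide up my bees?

Set up six groups, with each strain carrying either your sensor alone or plain constitutive GFP alone. Feed equal doses and dissect at the same time. Put most bees in the GFP groups, because all your sizes and counts will come from them. Keep bees with no aggregates as zeros.

Three sensor groups would be cheaper, but the high mutant will drive the reporter hardest, and that may break up its aggregates in the gut even though plates look fine. Your best aggregator could appear to be your worst. This risk rests on sparse evidence from another host, so check it directly.

Start with the brightest strain and ask whether its two versions give equally large, numerous and compact aggregates. Then check the others. For each that passes, draw outlines in the constant channel and calculate (responsive − background)/(constant − background).

If one fails, use a constitutive mCherry version to find the odd construct out. State that you have no reliable gut c-di-GMP value for that strain, and offer readings from culture and feeding solution only as indirect support.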